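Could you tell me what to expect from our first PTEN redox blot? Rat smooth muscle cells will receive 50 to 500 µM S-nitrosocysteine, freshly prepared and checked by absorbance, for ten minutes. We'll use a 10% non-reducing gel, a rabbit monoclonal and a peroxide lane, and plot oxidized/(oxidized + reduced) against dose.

Decayed S-nitrosocysteine would be the obvious concern, but you're making it fresh and measuring it.

I'd look harder at letting one product vouch for the detection of another. Narrow detectors can be blind to variants while their controls look perfect. At sea, the symbiont Richelia glows orange in some diatoms yet goes unseen on the same filter in others, where it is red. Your peroxide lane could offer equally false comfort beside a flat dose curve.

With at least one monoclonal, S-nitrosocysteine fades the reduced PTEN band without building a matching oxidized one, probably because the product's epitope is obscured. Your ratio would then understate oxidation. Plot percent loss of the reduced band relative to untreated cells, normalizing to total-protein stain and never to summed PTEN.

Also incubate thirds of each lysate with vehicle, 20 mM DTT or 20 mM ascorbate for 30 minutes at 25°C in darkness. Quench with non-reducing buffer containing 100 mM maleimide and run them together. Look for recovery with DTT alone, which supports a disulfide.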